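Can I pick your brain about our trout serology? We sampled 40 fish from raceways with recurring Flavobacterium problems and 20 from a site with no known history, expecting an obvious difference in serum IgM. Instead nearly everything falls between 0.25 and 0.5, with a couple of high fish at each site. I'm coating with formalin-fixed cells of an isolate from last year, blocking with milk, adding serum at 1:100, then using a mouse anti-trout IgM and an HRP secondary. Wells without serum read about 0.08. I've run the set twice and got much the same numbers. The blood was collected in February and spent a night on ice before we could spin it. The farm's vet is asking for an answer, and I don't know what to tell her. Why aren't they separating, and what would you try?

My best bet is that background binding is hiding any specific response. Trout have abundant natural IgM, and fish at both sites meet environmental flavobacteria that cross-react with whole cells. Your blank doesn't test for either. Cold February water may also have suppressed responses, or last year's isolate may be the wrong serotype. The night on ice is unlikely to matter.

I'd try these in order:

- Titrate six sera per site, including the high fish, from 1:50 to 1:6,400 on coated and uncoated wells. Add serum from a vaccinated or convalescent fish if possible.
- If uncoated wells read similarly, the IgM is sticking nonspecifically. Add 0.05% Tween 20 to the milk diluent, wash more and compare another blocker.
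- If binding depends on the cells, preabsorb sera with an environmental Flavobacterium and try a current outbreak isolate.
- If the positive control works but the sites still overlap, resample size-matched fish six to eight weeks after an outbreak. The groups may simply not differ.

I'd tell the vet, "This assay doesn't distinguish the sites, and it isn't yet validated to confirm or exclude exposure." For management decisions, she should submit five to ten freshly moribund, untreated fish for culture and qPCR of spleen, kidney and lesions, which can also provide an isolate for susceptibility testing.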